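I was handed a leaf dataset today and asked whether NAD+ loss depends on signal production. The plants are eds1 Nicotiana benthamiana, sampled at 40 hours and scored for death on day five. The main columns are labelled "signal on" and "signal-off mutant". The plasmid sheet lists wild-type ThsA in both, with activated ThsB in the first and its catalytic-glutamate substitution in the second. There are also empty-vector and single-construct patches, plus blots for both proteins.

I need to know what "signal-off mutant" means before using it as a reference. If it meant a change in ThsA's SLOG pocket, I would suspect a possible gain of function. That domain seems both to detect the signal and to hold back the NADase, and altering it can kill leaves outright. I would have to establish its baseline against unstimulated wild type first.

The plasmid sheet settles this. The substitution is in ThsB, where it stops signal production, and ThsA is wild type in both columns. Its restraint is intact, so I can use the ordinary comparison.

I will divide each NAD+ value by the empty-vector value from the same leaf, then compare "on" with "off", treating plants as replicates. As usual, I will check the blots for similar expression and the ThsB-only patches for depletion or damage. A modest dip in the "off" column would fit ThsA's resting activity. If those checks pass and "on" is clearly lower, I will report the extra loss as signal-dependent, with the death scores alongside.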